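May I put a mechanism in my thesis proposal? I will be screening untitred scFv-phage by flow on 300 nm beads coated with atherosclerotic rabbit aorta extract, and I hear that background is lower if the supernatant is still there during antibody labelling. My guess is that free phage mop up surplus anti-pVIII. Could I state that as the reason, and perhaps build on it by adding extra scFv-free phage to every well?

You can state the effect outright, but offer the mopping up only as a possibility. On your beads, adding anti-pVIII before any spin or wash gives low, steady background from 10^8 to 10^10 pfu/mL. Spin first, and concentrated phage give extra signal with no scFv involved, so a high yield can be mistaken for binding.

Your explanation is plausible but unproven. The early spin might instead trap phage among clumped beads, in which case extra phage would offer no benefit. Spiking could also push wells above 10^10 pfu/mL, beyond the range where the baseline is known to hold.

I would write: "Anti-pVIII will be added before washing, which keeps background low across the expected titres, possibly because free phage absorb excess antibody."

The procedure works without your having to settle the cause. Leave out the extra phage, add anti-pVIII at 1 µg/mL to the binding mixture for an hour at room temperature, and then spin and wash once in PBS ahead of the secondary.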